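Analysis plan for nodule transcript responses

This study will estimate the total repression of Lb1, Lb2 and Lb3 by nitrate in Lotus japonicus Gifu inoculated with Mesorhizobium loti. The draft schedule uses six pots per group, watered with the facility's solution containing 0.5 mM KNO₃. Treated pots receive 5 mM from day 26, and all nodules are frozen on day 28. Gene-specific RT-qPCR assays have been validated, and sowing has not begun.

The facility's solution contains enough nitrate to cut these transcripts by around half within two days, although it permits nodulation. Controls receiving it could conceal much of the effect.

We will therefore use nitrogen-free solution from inoculation and assign 0, 0.5 or 5 mM nitrate on day 26. Each gene's primary outcome will be normalized expression at 0 mM divided by that at 5 mM. The 0.5 mM dose will be analyzed separately against 0 mM. Its effect under continuous feeding is uncertain and would require another group.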